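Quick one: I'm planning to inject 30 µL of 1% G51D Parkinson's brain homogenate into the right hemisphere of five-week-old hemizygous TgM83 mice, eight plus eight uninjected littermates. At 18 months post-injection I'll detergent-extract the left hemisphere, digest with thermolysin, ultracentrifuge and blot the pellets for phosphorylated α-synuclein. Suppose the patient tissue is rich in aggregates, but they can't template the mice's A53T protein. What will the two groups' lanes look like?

I'll start with what goes in. Thirty microlitres of 1% homogenate holds about 0.3 mg of brain, of which aggregated α-synuclein is a tiny fraction. Some will reflux along the needle track, some will drain away with the cerebrospinal fluid, and some will lodge in tissue and be taken up by cells. Without templating, that pool can only shrink.

Could I still see the leftovers? Patient aggregates are phosphorylated, insoluble and protease-resistant, so survivors could come through the preparation and look like new mouse aggregates. An injection this large can also reach the left side through the ventricles. But even if a generous tenth crossed over and none was ever degraded, I'd have 0.03 mg of patient tissue in roughly 200 mg of hemisphere, a dilution of about 7,000-fold. Pelleting concentrates the aggregates, but a lane usually represents only part of the hemisphere, and 18 months of degradation and dephosphorylation come first. A visible band would need both substantial crossover and exceptional persistence, which I think unlikely.

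Next I'll follow the mice's own A53T protein. It is abundant and a little is phosphorylated, but the soluble form is digested by thermolysin, and any remainder mostly stays in the supernatant. It would reach the pellet in quantity only if it aggregated spontaneously. These mice will be about 19 months old, and hemizygotes generally develop spontaneous disease from around 22 months onwards, if at all. An occasional early animal is possible in either group, but that would not produce a consistent difference.

So I expect both groups' lanes to be essentially blank, with no thermolysin-resistant phosphorylated α-synuclein band or ladder, however rich the inoculum was. I'd run a known positive brain extract alongside to show that the preparation and blot worked.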